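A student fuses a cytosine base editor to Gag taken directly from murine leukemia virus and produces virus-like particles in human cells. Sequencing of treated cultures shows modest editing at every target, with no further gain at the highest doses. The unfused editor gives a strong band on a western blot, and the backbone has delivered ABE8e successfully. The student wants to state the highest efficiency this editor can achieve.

Question 1: What would reporting the plateau as the editor's ceiling get wrong?

It could mistake scarce enzyme for weak enzyme. Native Gag codons can limit production of the whole fusion, which the blot never tested. Fast ABE8e may tolerate poor loading, and underloaded particles could saturate uptake.

Question 2: Which experiment should come next?

Give the fusion's Gag human-optimized codons, keeping its amino acids, the remaining construct and the helper unchanged. Produce both versions in parallel. Measure editor and p30 capsid by ELISA, and compare their ratios. After running dose curves, compare editing at a matched dose, paired across several sites. AncBE4max cargo can roughly double, although other editors are untested.

Question 3: How should the outcome be read?

More cargo with more editing means that supply was limiting. Unchanged cargo calls for checking fusion expression and titrating fusion against helper. More cargo without more editing points toward guide loading, cargo release, uracil repair or the deaminase. Each efficiency describes only the formulation tested.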